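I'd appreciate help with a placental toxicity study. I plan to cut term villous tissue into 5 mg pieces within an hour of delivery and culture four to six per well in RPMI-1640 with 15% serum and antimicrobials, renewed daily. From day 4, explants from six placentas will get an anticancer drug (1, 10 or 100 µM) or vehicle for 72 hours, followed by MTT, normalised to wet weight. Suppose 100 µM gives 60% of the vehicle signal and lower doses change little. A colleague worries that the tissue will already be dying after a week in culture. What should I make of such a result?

You can read it as a drug effect: 72 hours at 100 µM lowers the explants' MTT-reducing activity by about 40%, with little effect at 1 or 10 µM. Provided the drop is consistent across the six placentas, that indicates toxicity or metabolic suppression at the top dose.

Your colleague's worry would matter if the controls had so little living tissue left that you were comparing signals near background. That is unlikely with this setup. Small term villous explants with daily medium changes are routinely maintained for a week or somewhat longer. The original syncytiotrophoblast does degenerate during the first couple of days, but underlying cytotrophoblasts regenerate it over the following days, so dosing from day 4 falls in that recovery period. Your vehicle explants also come from the same placentas and spend the same seven days in culture. Whatever decline culture causes is already in the denominator, and it would not by itself single out the 100 µM wells.

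Express each dose relative to its own placenta's vehicle, and analyse the data as matched measurements with six biological replicates. Describe the result as reduced metabolic activity per milligram, since MTT does not count dead cells. The effect begins to be appreciable somewhere between 10 and 100 µM, and as the signal never falls to half, report the IC50 as above 100 µM. Comparing that range with patients' plasma concentrations will indicate its clinical relevance.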